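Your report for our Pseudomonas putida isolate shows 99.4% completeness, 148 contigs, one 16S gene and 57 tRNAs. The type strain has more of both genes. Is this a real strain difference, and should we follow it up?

It is very unlikely to be a real difference, and it needs no follow-up for identification or routine gene content work. P. putida typically has about seven nearly identical rRNA operons. Short reads can't separate them, so they usually collapse into one copy. The tRNAs inside those operons or in tandem arrays can collapse too, or drop out altogether where the repeat breaks a contig. The 99.4% completeness is based on single-copy protein genes, so it is consistent with both low counts.

If you'd like confirmation, the existing data are enough:

1. Map the reads back to the assembly and divide the 16S depth by the median genome depth. A ratio of roughly five to eight indicates the usual number of copies.
2. Check that the tRNAs cover all 20 amino acids. Missing duplicates are expected, and a whole type can disappear if all its copies lie in repeats. If one is absent, look in the short contigs excluded from annotation.
3. If a particular tRNA still seems absent, map the reads to a finished genome of a close relative and check coverage there.

In a paper, describe these as counts recovered from a draft assembly, and bear in mind that the 16S sequence is a consensus of the copies. I'd only pay for long reads if the depth ratio came out near one or copy number matters to your project, since more short reads won't resolve it.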